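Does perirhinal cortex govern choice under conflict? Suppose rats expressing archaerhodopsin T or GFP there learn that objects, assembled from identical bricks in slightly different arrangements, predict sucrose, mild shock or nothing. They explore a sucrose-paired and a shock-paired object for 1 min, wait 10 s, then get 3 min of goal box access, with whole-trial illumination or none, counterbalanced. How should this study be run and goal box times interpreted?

Goal box time is the end of a chain in which the rat sees two objects, identifies them, retrieves their values, holds that information for ten seconds and then weighs approach against avoidance. Only the last step is choice under conflict, and information lost earlier changes the same final number.

The largest loss is likely at identification. Objects made from identical bricks share nearly all their features and differ only in arrangement, which is just the kind of discrimination that depends on perirhinal cortex. With illumination during exploration, an archaerhodopsin rat may never register that one object predicts shock. It could then stay longer in the goal box because it experiences no conflict, or stay less if it misses the sucrose cue. This could account for the entire effect. GFP rats control for light and heat, but their perception is intact, so they cannot expose it.

Information can also be lost during the wait, since perirhinal cortex supports object memory. Ten seconds is short, and a retrieved value may be held elsewhere, so this is the smaller concern, but whole-trial illumination includes it too.

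As proposed, a change in goal box time would show that perirhinal cortex contributes to the task, without showing that it governs choice. The study should use clearly distinct objects and compare illumination confined to exploration with illumination starting at goal box access, retaining the GFP and laser-off controls. It should also test sucrose-only, shock-only and neutral pairs under the same inhibition. If times for those pairs converge, identification or value retrieval has failed, which is the likely outcome with the present objects. If they remain well separated while inhibition during access shifts conflict trials, a role in the choice itself is supported.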